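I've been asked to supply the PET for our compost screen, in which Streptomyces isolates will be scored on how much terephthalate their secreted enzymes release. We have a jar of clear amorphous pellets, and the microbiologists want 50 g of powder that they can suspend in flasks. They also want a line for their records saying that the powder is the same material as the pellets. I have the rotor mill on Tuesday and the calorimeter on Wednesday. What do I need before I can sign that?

My first thought is to show that crystallinity stays low, but that treats everything noncrystalline as equally digestible. Enzymes readily attack the mobile amorphous fraction (MAF), while the rigid amorphous fraction (RAF) resists them. Milling can turn one into the other, probably through frictional heat, with hardly any new crystals. I could approve a powder that makes good isolates look poor.

So the number I most need is the height of the heat-capacity step at the glass transition, because only MAF contributes to it.

On Tuesday I'll set aside some intact pellets, freeze the rest in liquid nitrogen and keep them cold through the mill. Both materials will dry at room temperature.

On Wednesday I'll calibrate heat capacity and scan three 5–10 mg portions of each from 0 to 300 °C at 10 °C/min. I must use the first heating, since melting would wipe out whatever the mill did.

I'll extend the baselines from either side of the transition to its midpoint, then divide their gap in W/g by 0.167 K/s to get ΔCp. If relaxation or cold-crystallization peaks crowd those baselines, I'll need the reversing signal of a modulated run. With the melting and cold-crystallization enthalpies, I can then calculate:

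- Crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).
- MAF = ΔCp/(0.405 J/(g·K)).
- RAF = 1 − Xc − MAF.

I'll sign only if all three agree with the pellets. If MAF is down and RAF up beyond my uncertainty, I'll mill a fresh batch, however good Xc looks. I'll start by allowing three percentage points for Xc and five for the others, then adjust to my replicate scatter.

Those limits are unvalidated, and a bulk scan could miss an altered particle surface. I'll therefore also grind a little PET uncooled, sieve both powders to the same size, and see whether enzymatic product release follows MAF.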